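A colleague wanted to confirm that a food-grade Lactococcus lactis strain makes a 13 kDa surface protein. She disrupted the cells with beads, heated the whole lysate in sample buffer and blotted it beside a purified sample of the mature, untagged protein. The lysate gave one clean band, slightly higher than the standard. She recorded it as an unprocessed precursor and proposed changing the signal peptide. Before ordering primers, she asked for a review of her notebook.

Blots like this can arise in two ways: the proteins differ, or the same protein travels differently because of what is loaded with it. Whole-cell lysate can slow a small protein even in a denaturing gel. Her two lanes cannot separate these explanations. The first gel needed a reference made of purified protein mixed into lysate, and she should run that before redesigning anything.

She should grow the test strain and a parent lacking the target under identical conditions, then prepare lysates at equal cell equivalents. Before adding sample buffer, she should spike part of the parent lysate with enough standard to resemble her test band in intensity. Four adjacent lanes should then hold the standard alone, spiked parent, test lysate and plain parent.

Any gap between the first two lanes is the shift due to lysate. This needs checking because the effect has been described only for the E. coli subunit CfaB in one gel system, and its size is poorly established. Her own repeat runs should set the tolerance for alignment.

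If her band matches the spiked parent, lies near the expected mass and is absent from plain parent, she can accept the identification even though it sits above the pure standard. She should note that offset for whoever next runs the assay.

If the call is close, she should add standard directly to the test lysate. A single intensified band favours a lysate effect, while a persistent doublet would make her precursor explanation worth pursuing. Reducing the parent lysate around a fixed amount of standard would also show whether the gap closes.

She should keep using the untagged standard, because spiking cannot correct for a tag's added mass. Finally, a claim that the protein reaches the surface will require antibody agglutination or immunogold microscopy.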